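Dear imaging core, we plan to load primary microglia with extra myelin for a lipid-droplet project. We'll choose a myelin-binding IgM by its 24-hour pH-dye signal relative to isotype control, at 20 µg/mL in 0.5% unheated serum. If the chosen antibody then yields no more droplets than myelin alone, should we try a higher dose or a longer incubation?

Notice that you would be selecting against one baseline and expecting a gain over another. If the comparator used for selection is inhibitory, a candidate can beat it while adding nothing.

Control IgM can be such a comparator, since it can bring 24-hour myelin uptake below its basal level. Your antibody might never have delivered extra myelin, and you could lose weeks optimising it, or wrongly decide that extra myelin makes no droplets.

We would first check uptake against vehicle. Run cells and myelin with matched buffer, test IgM and control IgM on each plate, with both antibodies preservative-free at 20 and 80 µg/mL. Repeat in at least three independent experiments, estimating confidence intervals from log ratios. Use the isotype comparison to judge specificity, and take forward only an antibody and dose whose test/vehicle interval clears 1.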